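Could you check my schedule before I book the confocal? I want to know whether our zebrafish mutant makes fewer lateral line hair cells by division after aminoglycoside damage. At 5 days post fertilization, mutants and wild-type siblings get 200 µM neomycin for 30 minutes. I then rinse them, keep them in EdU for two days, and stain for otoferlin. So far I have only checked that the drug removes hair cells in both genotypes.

EdU marks only cells that copy their DNA while it is available, along with their descendants. That matters when damage is prolonged. During a full day of gentamicin, precursors probably replicate before the rinse, so EdU should go in with the drug. Your exposure lasts 30 minutes. Proliferation peaks roughly 12 to 21 hours after acute injury, well inside your labeling period, so keep your schedule.

1. Rinse out the neomycin and give 500 µM EdU during recovery. Label undamaged larvae of both genotypes alongside, since normal growth also produces labeled hair cells.
2. Fix a few larvae from each group about an hour after the rinse to establish starting and surviving hair cell numbers.
3. Fix the rest at 48 hours. Count cells positive for both EdU and otoferlin in the same neuromasts, and average per larva.
4. Confirm that damage raises labeling in wild types, then compare genotypes.

If mutants fall short, add an earlier fixation and a cleaved caspase-3 stain, because death of new cells also lowers the count.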